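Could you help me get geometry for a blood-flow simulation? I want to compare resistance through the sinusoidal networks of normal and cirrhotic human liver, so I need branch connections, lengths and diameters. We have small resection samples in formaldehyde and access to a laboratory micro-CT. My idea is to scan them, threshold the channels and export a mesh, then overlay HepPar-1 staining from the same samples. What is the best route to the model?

Your mesh depends on whether the scan separates lumen from tissue, because thresholding a faint image creates false connections and loses real ones. Establish that first on a slim, unstained paraffin core, with a lengthy acquisition, drift correction and phase retrieval. Some laboratories obtain cellular detail this way while others struggle with liver, so compare your segmentation with histology of the same core.

Where channels cannot be traced, switch to freeze-drying unstained tissue. Acidify fixed samples with acetic acid, rinse in phosphate-buffered saline followed by ultrapure water, dehydrate in ethanol, snap-freeze and lyophilise. Scan them rigidly mounted and dry, with several voxels per sinusoid width. Then rehydrate and embed in paraffin for H&E and HepPar-1, using vessels to register the slides.

Do not treat dried dimensions as living ones. Architecture is largely retained, but only about 30% of the volume, or two-thirds of the length, may remain, which would greatly inflate calculated resistance. Shrinkage is poorly characterised, so measure it in both groups, check diameters and staining against adjacent conventional controls, and regard absolute resistances as provisional.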